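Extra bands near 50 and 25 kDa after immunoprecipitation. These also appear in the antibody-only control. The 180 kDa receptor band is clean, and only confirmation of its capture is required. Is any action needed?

No action is needed. Those bands are the heavy chain (about 50 kDa) and light chain (about 25 kDa) of the immunoprecipitating antibody, which is why they also appear in the antibody-only control.

They run well clear of your receptor, so a clean 180 kDa band that is absent from that control confirms capture. Just label them as IgG chains if you show the full blot.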